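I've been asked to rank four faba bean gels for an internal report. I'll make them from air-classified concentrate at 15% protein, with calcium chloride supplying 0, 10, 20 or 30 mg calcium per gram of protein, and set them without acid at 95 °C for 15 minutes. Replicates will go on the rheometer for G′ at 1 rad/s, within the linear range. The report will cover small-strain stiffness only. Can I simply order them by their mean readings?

My readings will be linear-range G′, which is exactly the property the report describes. Trouble would arise if I inferred stiffness from compression, because calcium lowers the hardness of these unacidified, heat-set gels without clearly changing their modulus. But hardness plays no part in my ranking, and I'm making no claim about firmness under a heavy squeeze. The plan needs nothing extra. I'll order the gels by mean G′, show the spread among replicates, and treat any that I can't tell apart as tied.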